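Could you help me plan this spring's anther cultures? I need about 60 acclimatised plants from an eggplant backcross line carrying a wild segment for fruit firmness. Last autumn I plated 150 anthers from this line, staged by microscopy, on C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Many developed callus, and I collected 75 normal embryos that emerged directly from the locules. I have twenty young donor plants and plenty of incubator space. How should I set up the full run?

The usual approach is to keep C medium and plate more anthers. Its flaw is that some genotypes make only callus on that medium, so extra plates bring no embryos. Such lines deserve a trial on auxin-free, half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. Yours, however, gave 75 normal embryos from 150 anthers. It responds well to C medium, so go ahead and scale up.

1. Set the size of the run. Allow for roughly 40% of normal embryos becoming acclimatised plants, which means about 150 embryos for 60 plants. Divide that by your yield of 0.5 normal embryos per anther to get 300 anthers. Add a margin, since spring donors may behave differently.
2. Check by microscopy which anther length is richest in vacuolate microspores on the new plants, and collect that size.
3. Pretreat and surface-sterilise the buds as you did in autumn, then plate the anthers on the same C medium.
4. Keep your successful incubation schedule. The customary one is eight days at 35 °C in darkness, followed by 25 °C with 16 hours of light daily.
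5. After induction, subculture every 15 days on R medium, made with 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.
6. Record embryos and callus separately. Leave abnormal and albino structures out of the yield, and disregard callus at the cut filament, which is somatic. Section a few early globular structures to confirm what they are.
7. Move cotyledonary embryos to hormone-free medium, and acclimatise them once rooted.
8. Measure ploidy by flow cytometry, and genotype markers that are heterozygous in the donor. Spontaneous doubled haploids should retain under about 5% heterozygosity.

Compare the first batch's yield with your autumn figure, and adjust the remaining number of anthers accordingly.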